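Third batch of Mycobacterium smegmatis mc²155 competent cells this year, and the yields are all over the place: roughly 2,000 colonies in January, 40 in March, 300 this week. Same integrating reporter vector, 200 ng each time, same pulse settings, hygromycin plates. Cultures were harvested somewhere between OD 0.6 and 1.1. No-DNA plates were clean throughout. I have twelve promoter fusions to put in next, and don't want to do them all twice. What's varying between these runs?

Most likely it's the cells, and harvest density is the first thing I'd fix. OD 0.6 to 1.1 spans a real change in growth state, and clumping makes those readings unreliable.

- For consistent growth, use a fresh starter in 7H9 with 0.05% Tween 80 and harvest a smooth culture at OD 0.6 to 0.8.
- Washing and final density also drift. Chill for an hour, wash three or four times in ice-cold 10% glycerol, and resuspend to the same density each time. A short time constant flags leftover salt.
- The DNA may differ if you used separate preps or one ageing tube. Check it on a gel and aliquot a reference stock.
- Recovery and selection matter too. Fix recovery at three to four hours at 37 °C and use fresh hygromycin plates, typically 50 µg/mL.

If you have older aliquots, pulse them alongside this week's with the same DNA and plates. Differences that persist implicate the cells, while similar counts point to DNA, recovery or plates.

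For the fusions, make one large batch, freeze single-use aliquots at −80 °C and test one first. Even 40 colonies is plenty for an integrating vector, so this week's batch will do if you have enough. Keep three PCR-confirmed clones per fusion, since expression can vary between them.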